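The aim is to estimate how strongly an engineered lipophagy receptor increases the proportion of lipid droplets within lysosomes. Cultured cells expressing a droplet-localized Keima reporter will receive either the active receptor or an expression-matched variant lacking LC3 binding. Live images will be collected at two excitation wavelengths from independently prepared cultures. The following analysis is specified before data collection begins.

Keima reports the pH around a droplet, and heavy lipid delivery can itself make lysosomes less acidic. Sensitivity may therefore be lowest in the active arm, shrinking the apparent effect despite successful calibration at pH 4.5.

Sensitivity will accordingly be measured separately in each arm. Droplets identified with a neutral lipid dye will be classed as internal when tagged LAMP1 surrounds them in three dimensions, regardless of LysoTracker signal.

Positivity will mean a background-corrected I560/I440 exceeding the 99th percentile in neutralized cells. With s denoting positivity among internal droplets, b among free droplets and p overall, we will compare (p − b)/(s − b) between arms. Should s lie close to b, we will compare enclosure directly. Full ratio distributions will be shown.

Export will be assessed through LAMP1 staining of unpermeabilized cells and triglyceride assays of cells and serum-free medium at six hours. If present, it means that our endpoint understates cumulative delivery.

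These precautions derive chiefly from synthetic tethering and require local validation. High sensitivity in both arms will justify uncorrected thresholding.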